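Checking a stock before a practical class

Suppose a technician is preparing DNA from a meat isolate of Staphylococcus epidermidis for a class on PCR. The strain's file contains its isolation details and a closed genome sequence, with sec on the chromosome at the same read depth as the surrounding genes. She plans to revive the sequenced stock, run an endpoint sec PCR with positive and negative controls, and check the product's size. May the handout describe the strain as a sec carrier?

The genome sequence already places sec in this strain's chromosome at ordinary depth. Carriage is therefore established, and the PCR serves only as a routine check that the tube agrees with its label.

More would be needed if a band were the sole evidence. Coagulase-negative staphylococci can yield weak enterotoxin gene bands, correct in sequence, when the template is at least a thousand times less plentiful than in a carrier. Repeated colony purification does not always remove the signal. An uncharacterized isolate consequently needs either qPCR, normalized to a single-copy gene and compared with a verified carrier, or a genome sequence containing the gene. This strain has met the second requirement, and measuring its copy number would answer a question that is already settled.

The technician should streak the stock, extract DNA from one colony and run the PCR as planned. Given a clean negative control and a product of the expected size comparable to the positive control, she prepares the class DNA and describes the strain as a sec carrier.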